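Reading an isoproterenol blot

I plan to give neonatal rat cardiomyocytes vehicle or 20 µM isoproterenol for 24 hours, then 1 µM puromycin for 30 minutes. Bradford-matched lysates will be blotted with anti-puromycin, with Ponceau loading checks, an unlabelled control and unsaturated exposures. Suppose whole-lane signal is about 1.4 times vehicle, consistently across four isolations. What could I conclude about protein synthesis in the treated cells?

I first ask what puromycin does besides labelling. It terminates chains, and the truncated products can be degraded or run off the gel, so the signal is not a direct count of incorporated amino acids. To create a 40% rise, though, isoproterenol would have to change puromycin uptake or product survival by about that much. At 1 µM for 30 minutes, labelling is light and applied identically, so I expect it to track translation reasonably well. Antibody detection and transfer may shift the exact ratio, but unsaturated exposures and the unlabelled control remove the main blot artefacts.

Then I consider the treatment itself. Isoproterenol oxidises in medium, and prolonged exposure can stress myocytes. Decay would weaken the stimulus, while toxicity would usually depress translation. Selective cell loss would have to be substantial to produce this increase, whereas increased synthesis fits ordinary adrenergic hypertrophy.

Finally, I look at lysis and loading. Detergent can bias Bradford readings, but the buffer is shared, and Ponceau would reveal a 40% loading error. Matching protein does set my denominator: if treated cells have grown, each lane contains fewer of them, so the increase per cell would be somewhat larger.

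I would conclude that isoproterenol raises global protein synthesis, with about 40% more puromycin incorporation per unit of total protein during the pulse at 24 hours. I would treat that as an approximate measure of the relative rate. It does not by itself establish net protein accumulation, which also depends on degradation, or identify which proteins increased.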